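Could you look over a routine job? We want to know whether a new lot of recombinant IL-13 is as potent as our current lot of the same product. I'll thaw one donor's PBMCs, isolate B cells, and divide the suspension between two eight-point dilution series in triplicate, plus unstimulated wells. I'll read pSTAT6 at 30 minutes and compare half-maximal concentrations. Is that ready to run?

You're letting the start of a response speak for the whole, which misleads when samples differ in their ability to finish it. Comparisons between people suffer from this. Some have more of a truncated IL-13Rα1 that gives pSTAT6 but inhibits later responses, so donors need ranking by next-day CD23 induction over time-matched controls.

Your donor may well have plenty of that isoform. However, every well comes from one suspension, so both lots meet exactly the same mixture of receptors. The isoform could limit what those cells go on to do, but it can't make a weaker lot of the same protein match a stronger one. Run the pSTAT6 titrations as written.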